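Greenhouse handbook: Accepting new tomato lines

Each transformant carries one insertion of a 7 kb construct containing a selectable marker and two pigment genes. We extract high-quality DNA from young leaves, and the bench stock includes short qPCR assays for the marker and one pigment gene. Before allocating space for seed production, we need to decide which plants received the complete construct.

1. Span the construct with overlapping 1–2 kb probe amplicons, because a short assay misses truncations that spare its own site.
2. Quantify each separately against its own standard curve, using longer extension. Use a similarly sized marker amplicon as the reference, so shearing does not imitate loss.
3. Divide each count by the reference and judge the lowest ratio, since averaging conceals one broken segment.
4. Hold back plants falling below the range of known intact lines. This approach is borrowed from HPV testing, so sequence several insertions to check it in tomato.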